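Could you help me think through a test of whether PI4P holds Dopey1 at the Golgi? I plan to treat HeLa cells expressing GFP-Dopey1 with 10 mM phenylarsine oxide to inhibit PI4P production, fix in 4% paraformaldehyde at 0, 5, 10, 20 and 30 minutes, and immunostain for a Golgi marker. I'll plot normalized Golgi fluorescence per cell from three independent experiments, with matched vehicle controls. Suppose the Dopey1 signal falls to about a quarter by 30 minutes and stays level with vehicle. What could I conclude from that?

The first thing I would check is the concentration. Phenylarsine oxide is normally used at roughly 10 to 30 µM to inhibit PI4-kinases, so 10 mM is several hundred to a thousand times higher. It binds closely spaced thiols in many proteins, and even micromolar doses affect tyrosine phosphatases and endocytosis. At 10 mM, if it stays dissolved, it should also shut down lipoate-dependent mitochondrial enzymes and attack thiols throughout the cell. I would expect ATP loss, cytoskeletal collapse and rounding or membrane damage within your time course.

That matters because Dopey1 is a peripheral membrane protein. Energy depletion, loss of active Arf-family GTPases, direct modification of Dopey1 or its partners, and leakage from damaged cells could each remove most of its Golgi signal. PI4P would probably fall too, but you could not separate its contribution. A level vehicle trace only excludes solvent and handling effects, and a surviving Golgi marker offers limited reassurance, since membrane-anchored markers can persist in dying cells.

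As written, a fall to a quarter would show only that Dopey1 leaves the Golgi during severe arsenical poisoning, and would not establish that PI4P holds it there. If 10 mM is a typo or your stock concentration, and the cells actually receive 10 µM, the result would support PI4P dependence, though it would not prove direct binding.

I would run it at about 10 µM, checking that a PI4P reporter such as P4M leaves the Golgi alongside Dopey1 while the cells and Golgi remain intact. Then confirm it with a selective PI4KIIIβ inhibitor or, better, acute recruitment of Sac1 phosphatase to the Golgi, using catalytically dead Sac1 as the control. Loss of Dopey1 with active Sac1 alone would justify your conclusion.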